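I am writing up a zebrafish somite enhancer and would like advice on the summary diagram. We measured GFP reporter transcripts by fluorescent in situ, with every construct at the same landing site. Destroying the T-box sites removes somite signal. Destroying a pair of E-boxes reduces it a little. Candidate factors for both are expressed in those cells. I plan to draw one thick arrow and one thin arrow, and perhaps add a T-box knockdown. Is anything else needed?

Yes, you need fish carrying both mutations in one reporter. The E-boxes could recruit a strong repressor that the T-box sites normally keep in check. You would see exactly this pattern, and the knockdown would not help, because losing either an activator or a repressor's antagonist lowers expression.

1. Check both mutations for overlap with other known or predicted sites, then build the double.
2. Stain the four genotypes together and normalize somite signal to a co-stained transcript.
3. Measure the effect of losing the E-boxes twice, as E-box mutant minus wild type and as double minus T-box mutant.

If the first stays slightly negative and the second is clearly positive, draw a repression bar from the E-boxes and a bar from the T-box sites onto that repression. Additional activation by the T-box sites remains possible. If signal does not return, your thick arrow is reasonable, although an untested repressor is not excluded. The thin arrow deserves caution regardless, as small decreases can depend on the fragment cloned. Label the diagram with site names until independent evidence identifies the proteins.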